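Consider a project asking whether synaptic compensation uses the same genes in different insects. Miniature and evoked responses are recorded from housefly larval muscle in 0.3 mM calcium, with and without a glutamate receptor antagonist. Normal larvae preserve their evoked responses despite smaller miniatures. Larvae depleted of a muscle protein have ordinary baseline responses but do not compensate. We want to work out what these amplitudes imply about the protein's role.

Mean evoked amplitude E equals quantal content m times mean miniature amplitude q, so m = E/q. If blockade multiplies q by f, preserving E requires a gain G = m(treated)/m(untreated) = 1/f.

Schematically, G = 1 + I × X, where I represents induction during incubation and X represents expression during recording. Either may depend on calcium. Observing G = 1 at 0.3 mM cannot identify which is zero, or predict G elsewhere. Neither normal baseline release nor a muscle-only defect settles this.

Therefore, measure G for both groups near physiological calcium, starting at 1.5 mM with magnesium fixed. Use two-electrode voltage clamp, because E = mq assumes linear summation. Reexamine baseline m, and sample intermediate concentrations if G recovers.

To separate the factors, incubate at 0.3 mM and record immediately at 1.5 mM. If G reaches 1/f, induction was probably intact and expression calcium-sensitive. If G stays at 1 throughout while controls compensate, the protein is required across that range, at an undetermined stage.

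Such recovery rests on one Drosophila pathway, so houseflies need their own test.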